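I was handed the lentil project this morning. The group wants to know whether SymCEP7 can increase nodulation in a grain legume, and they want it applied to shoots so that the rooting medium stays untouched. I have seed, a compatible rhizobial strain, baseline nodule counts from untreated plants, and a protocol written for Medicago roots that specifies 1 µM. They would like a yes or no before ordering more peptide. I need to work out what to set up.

The usual move would be to keep 1 µM and compare it with water, but that could make me reject a useful peptide. In Medicago, that dose helps through roots yet gives fewer, slower nodules through petioles. Shoots need only 10 pM to 10 nM, with no visible benefit left at 100 nM. Bypassing the root endodermis probably lets much more peptide reach CRA2 in the shoot veins. I cannot assume that lentil shares those thresholds, so finding its range is the main job.

First, I will make seven concentrations, tenfold apart, from 1 pM to 1 µM, plus water. Medicago given 10 nM on its petioles will tell me whether the stock works.

Next come the plants, about 24 per dose on tilted nitrogen-free agar, with shoots held clear. The Medicago recipe is 10 µl on the cotyledon petioles at four days old, replenished to that volume daily for five days. Lentil keeps its cotyledons inside the seed coat, so I will practise with water to find a shoot site that holds a drop without runoff.

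I will give the first dose just before inoculating, since the susceptible root zone lasts only about 48 hours. The case against starting a day late is slim, but I can check it with a delayed group. If we add root treatment, it needs at least two days' head start.

I will count on days 7, 10 and 14 to distinguish slow nodulation from reduced nodulation, then repeat everything independently. Each concentration gets its own two-sided comparison with water, as a monotonic trend could blur opposing effects.

If nothing improves, I will go lower before answering no. My Medicago controls will also include cra2. At 10 nM, extra nodules and a rise in shoot miR2111 precursors at 48 hours should both be confined to wild type. That would validate the reagent, though it would not establish the lentil receptor.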